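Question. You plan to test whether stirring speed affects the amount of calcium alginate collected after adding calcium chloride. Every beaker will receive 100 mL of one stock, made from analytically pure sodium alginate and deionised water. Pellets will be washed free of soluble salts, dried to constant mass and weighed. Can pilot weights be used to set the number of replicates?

Model answer. Batch variation might seem a threat, but one stock supplies every beaker. Weights do mislead when something besides the target contributes, as when swelling makes a dividing cell's mass gain overstate its biosynthesis. Calcium pellets from mild kelp extracts suffer this way, and can be mostly non-alginate, with more fucose than mannuronic acid.

That requires other material to come down. This stock contains only alginate, and leftover salts are washed away, so the pellet is the calcium alginate being sought. Use the weights as usual: estimate their standard deviation, choose the smallest difference worth detecting, and calculate the beakers needed per speed.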